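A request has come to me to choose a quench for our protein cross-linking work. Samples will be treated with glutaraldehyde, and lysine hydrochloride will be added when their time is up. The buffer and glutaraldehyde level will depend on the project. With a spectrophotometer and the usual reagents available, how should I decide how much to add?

I can't assume more is quicker, because the accompanying salt slows color formation. In protein-free dilute phosphate with 15 mM glutaraldehyde, at pH 7.0 and 25 °C, 50 mM is about fastest and 200 mM loses to 20 mM. For similar projects I'll use 50 mM, expecting a partial quench at 30 minutes.

Elsewhere that order may change, so I'll compare 20–200 mM without protein, including 50 mM plus 150 mM NaCl as a salt control. I'll divide first-hour, baseline-corrected 437 nm readings by the high doses' shared 24-hour absorbance and take whichever dose leads at our deadline.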